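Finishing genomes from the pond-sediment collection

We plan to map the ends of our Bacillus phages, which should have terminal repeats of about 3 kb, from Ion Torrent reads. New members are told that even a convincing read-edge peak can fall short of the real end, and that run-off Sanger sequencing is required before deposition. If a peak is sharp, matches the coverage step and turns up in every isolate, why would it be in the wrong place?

The cause is unknown. Terminal DNA might be lost from the library, or a nick or fragmentation hotspot might create a favoured fragment edge just inside the end. The effect itself is established: in Ion Torrent libraries of Bacillus phages with long direct terminal repeats, a peak with all those qualities can lie about 75 bp inside the terminus, making the calculated repeat too short. Run-off sequencing bypasses the library, so it should work under either explanation.

1. Confirm that reads bridge the contig ends, and find the region of roughly double depth. The assembler collapses the two repeat copies, so this locates the repeat.
2. Match its boundaries to the strongest 5′ and 3′ read edges. These positions are close enough to guide primer design.
3. Design one outward-facing primer per end, inside the repeat and 150–250 bp from the candidate. This spacing puts the end in a readable part of the trace. Two primers are needed because one candidate can be right while the other is wrong.
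4. Sanger-sequence directly from virion DNA. The choice of template is essential, since a PCR product has ends set by its own primers.
5. Find where the signal roughly halves and an extra A appears, and call the last base before that A. Taq adds the untemplated A as it runs off the terminal copy, while products from the other copy carry on into the genome.
6. Check each trace for both features. Where neither appears, walk further with a new primer or record the end as unresolved, because that trace has not shown a terminus.
7. Recalculate the repeat from both confirmed ends. Simply adding 75 bp would guess at both the size and the location of the error.

While traces are pending, enter the length in the collection database as a likely minimum, noting that either end could lie roughly 75 bp further out. Deposit the genome with the coordinates from step 5 and the length from step 7.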